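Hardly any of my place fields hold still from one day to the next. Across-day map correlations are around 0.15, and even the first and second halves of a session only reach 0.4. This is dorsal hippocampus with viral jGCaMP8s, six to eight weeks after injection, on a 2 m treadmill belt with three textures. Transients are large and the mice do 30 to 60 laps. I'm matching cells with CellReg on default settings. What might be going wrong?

My best bet is that the maps are weakly anchored to the belt. Some daily drift is normal, especially in CA1, but CellReg cannot explain the modest 0.4 within sessions, so start there.

- Three textures over 2 m may be too few, particularly with little training or random rewards. Try five or six distinct cues, a fixed reward and a week or two of training, until mice lick in anticipation.
- Position error accumulates if you rely on the encoder alone. Reset it every lap with a physical belt marker, and check frame synchronization.
- Including untuned cells lowers correlations. Use running periods, 4 to 5 cm bins and light smoothing, and select place cells against shuffles on the first day only.
- Overexpression can disrupt tuning, and large transients don't prove health. Look for filled nuclei, traveling waves or field-wide bursts. If present, set those mice aside, lower the titer and image earlier. If dentate granule cells are strongly labeled, jGCaMP8s can cause seizures at six to eight weeks, which might destabilize maps. In that case, record 24 to 48 hours of video EEG, since imaging can miss them. If you find any, tell your vet and switch to diluted GCaMP6f.
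- Mismatches can further reduce the across-day figure. Check CellReg's pixel size and focal plane alignment, and inspect 50 pairs.

The quickest test is plotting lap-by-position rasters for 20 strong cells. Fields sliding together suggest position error, independent wandering suggests weak anchoring, and simultaneous events suggest motion or epileptiform activity. If odd/even correlations are high and the checks pass, the drift may well be real.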